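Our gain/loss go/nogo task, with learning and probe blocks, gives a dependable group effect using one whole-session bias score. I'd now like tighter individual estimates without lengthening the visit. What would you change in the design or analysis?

I'd first split the score by block type. If your probes withhold feedback, they may inflate it even while overall accuracy holds up, because pressing tends to fall mainly for loss cues. Check all four conditions, since this could reflect caution as well as stronger Pavlovian influence. A whole-session score then mixes learning speed, bias and the reaction to losing feedback, which can blur individual differences despite a solid group effect.

Fit your existing trials with a hierarchical logistic model of pressing, including required action, valence, block type, cue repetition and valence by block type. Give each person their own intercept and slopes. The valence slope is their bias, and partial pooling steadies the noisy estimates. If learning and probe biases agree closely after allowing for measurement error, pool them with a block offset. Otherwise, spend your trials on the one you care about.

For the next version, my default would be feedback throughout, replacing probes and late ceiling trials with a fresh cue set. Two or three sets with 15 to 20 presentations per cue and 80% valid outcomes are a reasonable start. Recover time by having people respond directly to the cue and keeping gaps near one second.

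Compare the options by reliability across cue sets, or ideally a retest, since odd/even splits flatter learning tasks. A reinforcement learning model is worthwhile if you need to separate bias from learning rate, but check parameter recovery at your trial count first.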